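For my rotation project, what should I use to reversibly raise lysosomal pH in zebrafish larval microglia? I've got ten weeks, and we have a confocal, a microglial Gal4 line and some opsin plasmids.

I'd use the lysosome-targeted chloride pump NpHR3.0 with a red tag under UAS control, since it can raise pH under yellow light and the V-ATPase should restore acidity afterwards. Treat it as a pilot, because neither direction nor recovery is assured in microglia. Check your plasmids first: ordinary NpHR3.0 needs a lysosomal targeting sequence, and lysosomal Arch generally acidifies. Lysosomal ChR2 looks like a natural proton leak, but it too can acidify while the V-ATPase is active.

Ten weeks is too short for a stable line, so inject about 25 pg each of Tol2 plasmid and transposase mRNA into one-cell Gal4 embryos. Image mosaics at 3 to 5 days, with nonexpressing microglia as controls. Start with 594 nm stimulation for one to five minutes, titrating power, then follow recovery for 15 minutes. Added retinal is usually unnecessary.

For the readout, coexpress lysosomal pHluorin, which brightens as pH rises, and use dim 488 nm light to limit opsin activation. LysoTracker Green needs no cloning and dims instead, though it is only qualitative. Establish it while you clone, using bafilomycin as the positive control. Pigment-free fish help, and are preferable to PTU, which affects autophagy.

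If you have no light response by week five, switch to ammonium chloride and washout, titrating from about 10 mM for tolerance. It is reversible but affects the whole larva. Bafilomycin, starting around 100 nM, is better for a sustained block but washes out poorly.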